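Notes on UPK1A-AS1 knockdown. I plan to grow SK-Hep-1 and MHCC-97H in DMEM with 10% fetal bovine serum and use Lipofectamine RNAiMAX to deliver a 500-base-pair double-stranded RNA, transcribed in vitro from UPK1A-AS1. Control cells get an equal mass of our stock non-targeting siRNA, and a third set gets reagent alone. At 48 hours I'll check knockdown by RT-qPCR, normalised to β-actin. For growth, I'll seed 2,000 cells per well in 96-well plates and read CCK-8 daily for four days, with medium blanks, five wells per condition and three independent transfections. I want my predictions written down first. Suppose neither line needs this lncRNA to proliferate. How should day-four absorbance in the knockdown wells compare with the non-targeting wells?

Your prediction depends on whether the two RNAs differ only in what they silence, and they also differ greatly in length. A roughly 21-base-pair siRNA largely escapes antiviral sensing, whereas a 500-base-pair duplex delivered into human cells looks like a replicating virus. It activates PKR, which inhibits translation, and OAS/RNase L, which degrades RNA. It also induces interferon through MDA5 and RIG-I, especially if the 5′ triphosphates from transcription remain. Growth arrest and apoptosis commonly follow, regardless of sequence. Cancer lines can have weakened interferon responses, but these two would need to be defective in several pathways to be unaffected. Neither equal-mass siRNA nor reagent alone controls for this.

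Any siRNAs diced from the duplex could also silence unintended transcripts. However, dicing of long duplexes is inefficient in these cells, and each product would be a small part of a mixed pool, so this should be minor beside the antiviral response.

The qPCR would not reliably warn you. General RNA degradation and cell death can alter both UPK1A-AS1 and β-actin, and leftover input RNA can be amplified if your primers fall within the duplex. An apparent knockdown alongside poor growth could therefore look convincingly like dependence on the lncRNA.

Even if neither line needs UPK1A-AS1, I would predict lower day-four absorbance in the knockdown wells, probably substantially lower, with the non-targeting wells close to reagent alone. The size of the drop may differ between lines. I would switch to two or three independent 21-mer siRNAs, with the control at the same molar concentration, or to antisense gapmers if the transcript is mainly nuclear. Then no dependence should give roughly equal absorbance. If you do test the long duplex, include a 500-base-pair GFP duplex made the same way and measure IFIT1 or IFNB1 induction.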